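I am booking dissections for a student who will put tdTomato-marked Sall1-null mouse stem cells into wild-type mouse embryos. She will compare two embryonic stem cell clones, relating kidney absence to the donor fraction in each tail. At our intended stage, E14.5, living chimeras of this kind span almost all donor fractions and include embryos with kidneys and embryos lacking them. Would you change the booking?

Each point on her plot will come from an embryo that lasted until dissection. That distorts the answer when the informative embryos die first, as with rat cells in Osr1-null mice, where kidney rescue needs high chimerism and strong chimeras do not get beyond E14.5. Her mouse–mouse embryos reach collection at almost every donor fraction and with either outcome, so the comparison is intact. Have her count kidneys, measure tail fluorescence by flow cytometry, and plot one against the other for each clone. Keep the E14.5 booking.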